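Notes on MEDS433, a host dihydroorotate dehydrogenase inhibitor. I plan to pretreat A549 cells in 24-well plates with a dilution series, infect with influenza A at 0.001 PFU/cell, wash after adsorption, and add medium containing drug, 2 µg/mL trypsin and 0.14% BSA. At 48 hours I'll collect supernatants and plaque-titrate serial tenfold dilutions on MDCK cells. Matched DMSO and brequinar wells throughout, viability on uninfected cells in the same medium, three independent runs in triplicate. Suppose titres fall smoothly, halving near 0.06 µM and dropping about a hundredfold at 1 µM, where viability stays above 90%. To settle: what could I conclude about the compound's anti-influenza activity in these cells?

My first question is whether supernatant titres could fall without virus production falling. Drug carried into the plaque assay could suppress plaques on MDCK cells, but even 1 µM becomes 0.01 µM at a hundredfold dilution, and countable wells will probably be at least that dilute. That is too little to explain a hundredfold loss. Virus could instead be retained on cells, but I see no reason for a pyrimidine synthesis inhibitor to cause that, whereas starving viral RNA synthesis is an obvious mechanism. Another assay, particularly a single-cycle one, might show a smaller effect because my low inoculum compounds inhibition over several rounds. The reduction in infectious progeny would still be real.

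Could I simply be losing host cells? Viability above 90% in the same trypsin-containing medium argues strongly against that. Modestly slowed proliferation could escape notice, but would not plausibly remove 99% of the yield.

I also notice that my serum-free medium probably supplies little uridine for salvage, which favours this drug class. That could matter considerably for potency in tissue, but it does not undermine the measurement in these cultures.

I would conclude that MEDS433 potently and dose-dependently inhibits infectious influenza A production in pretreated A549 cells, with an EC50 near 0.06 µM and about a two-log reduction at 1 µM, without appreciable cytotoxicity. The viability data put the selectivity index above roughly 17. Dihydroorotate dehydrogenase inhibition is the likely mechanism, and I would test rescue by uridine or orotate if I wanted to claim that too.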